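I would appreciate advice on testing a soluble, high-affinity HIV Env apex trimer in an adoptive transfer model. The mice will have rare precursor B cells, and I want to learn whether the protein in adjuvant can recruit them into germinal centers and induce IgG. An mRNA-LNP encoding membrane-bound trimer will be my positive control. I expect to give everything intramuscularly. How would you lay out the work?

Giving both formats by one route looks fair, but it can produce a false negative for the protein. At about ten PCT64 precursors per million B cells, ApexGT5 in Sigma adjuvant barely primes intramuscularly, despite a KD near 70 nM, while the mRNA primes well. The same amount of protein given intraperitoneally drives long-lived splenic germinal centers and specific IgG. This is known for that one combination and dose, without a direct paired test of the protein routes, so include both for your trimer.

1. Set up recipients at your intended precursor frequency. Bear in mind that at around one per million, even intraperitoneal ApexGT5 performs poorly, as do trimers that bind a few-fold more weakly at ten per million.
2. For each mouse in the main test group, dilute 10 μg of trimer in 100 μL of PBS. Add 100 μL of Sigma adjuvant and mix for at least 25 minutes.
3. Inject the entire 200 μL intraperitoneally. This is the most important change to your plan.
4. As a route control, give another group the same batch and dose intramuscularly, in a volume suitable for muscle. Include adjuvant-only mice for both routes, and leave the mRNA control intramuscular.
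5. Around day 13, quantify transferred germinal center cells in the spleen and draining nodes, along with epitope-specific serum IgG. Any comparison of intraperitoneal protein with the mRNA concerns the complete regimens and cannot isolate membrane anchoring.
6. Decide from the two protein groups. If neither responds, the test is inconclusive, so check the trimer and the transfer and repeat at about 100 precursors per million. If muscle gives good priming, keep your routes matched. If only the peritoneal route does, report the intramuscular shortfall and adopt intraperitoneal priming with a splenic readout.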